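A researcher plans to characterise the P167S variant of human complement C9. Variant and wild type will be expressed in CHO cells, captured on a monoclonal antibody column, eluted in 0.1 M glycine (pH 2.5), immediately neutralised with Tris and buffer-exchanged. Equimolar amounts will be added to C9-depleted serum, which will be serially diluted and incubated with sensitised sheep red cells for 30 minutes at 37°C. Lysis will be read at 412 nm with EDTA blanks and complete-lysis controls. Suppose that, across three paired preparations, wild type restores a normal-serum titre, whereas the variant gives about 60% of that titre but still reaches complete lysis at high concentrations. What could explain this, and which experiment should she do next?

Let's start with the signal. Absorbance at 412 nm reports released haemoglobin, and a cell needs very few effective pores to lyse. Complete lysis at high concentration is therefore compatible with a real defect. C5b-8 alone can also cause slow leakage, so we want depleted serum without added C9 as our baseline. If the variant were inert, its curve would overlie that one, and if it were normal, it would overlie wild type.

Could pH 2.5 have damaged the protein? Exposure is brief, and identically treated wild type restores a normal titre, which argues against wholesale denaturation. We are diluting all the complement components together, so spare C9 capacity could conceal some loss, but shared damage would not itself explain a repeatable difference. Acid would have to harm the variant selectively. That is possible, although it would still point to an altered protein, and nothing here makes it the leading explanation.

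Now consider what equimolar means. We have matched total C9, but only soluble monomer can join a growing pore. C9 can polymerise on its own, and replacing a proline in its pore-forming domain could make that easier. Polymer would count towards concentration while contributing little lysis. Alternatively, the variant could remain monomeric but bind C5b-8 or insert less efficiently. Either would shift the curve while preserving its plateau.

Our reading is that the variant is functional but has lower lytic activity per unit of protein, most plausibly because premature polymerisation depletes active monomer. She should next compare both proteins by size-exclusion chromatography, fresh and after incubation at 37°C, then immediately titrate equal amounts of isolated monomer into a fixed concentration of depleted serum. Extra polymer with restored monomer activity would support that explanation, and polymer reforming at neutral pH would show that the tendency persists without acid. Stable monomer that remains less active would indicate a pore-assembly defect.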